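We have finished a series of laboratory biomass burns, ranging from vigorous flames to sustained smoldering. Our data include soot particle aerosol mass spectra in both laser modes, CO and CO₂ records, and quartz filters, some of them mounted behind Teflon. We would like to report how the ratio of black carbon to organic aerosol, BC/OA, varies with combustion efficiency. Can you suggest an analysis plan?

Your biggest decision is which ions count as BC. Use C₁⁺ through C₄⁺ throughout the series. Including everything changes flaming results modestly, but it can raise smoldering results by an order of magnitude and distort your trend. The suspected source is organic matter charring in the laser, which laser-off subtraction cannot correct. Be sure to exclude C₅⁺, since it carries more of the surplus than any other ion.

First, fit through C₂₅⁺, resolving C₅⁺ from C₂H₄O₂⁺, and set C₁⁺ from C₃⁺ with the calibrant's ratio.

Next, compute BC = (C₁ + C₂ + C₃ + C₄)/(RIE × CE), where signals are nitrate-equivalent, RIE is the four-ion relative ionization efficiency, and CE is collection efficiency. Take OA from matching laser-on periods.

Then graph the share of cluster signal in C₅⁺–C₂₅⁺ against combustion efficiency. Shares nearing 90% with strong C₅⁺ flag affected burns.

Finally, compare BC/OA with thermal-optical EC/(1.8 × OC), where EC is elemental carbon and OC is organic carbon minus the backup filter's vapor contribution. This check matters because validation is sparse and covers only the ratio.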